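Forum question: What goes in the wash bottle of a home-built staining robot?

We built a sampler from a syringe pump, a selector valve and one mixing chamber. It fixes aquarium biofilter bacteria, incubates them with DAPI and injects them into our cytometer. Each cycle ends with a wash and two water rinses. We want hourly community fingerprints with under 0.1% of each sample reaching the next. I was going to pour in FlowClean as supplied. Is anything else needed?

Best answer: Your cells incubate in the chamber that just held the cleaner. Its protease and detergent probably survive two rinses, and both neat and 10% FlowClean can alter DAPI fingerprints. Full strength hardly beats water at removing cells anyway.

Use one part FlowClean to 99 parts ultrapure water throughout the syringe, valve, chamber and lines, keeping both ultrapure rinses. Budget for roughly 1–4% carryover, because 0.1% is unrealistic. That guidance is unproven on your rig, so run blanks after samples and compare fingerprints with hand-prepared ones.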